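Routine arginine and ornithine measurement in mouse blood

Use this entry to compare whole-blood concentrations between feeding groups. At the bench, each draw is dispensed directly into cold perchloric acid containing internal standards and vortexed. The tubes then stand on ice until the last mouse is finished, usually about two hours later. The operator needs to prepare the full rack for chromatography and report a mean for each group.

These readings reflect the amino acids present when enzyme activity stopped. Untreated mouse blood can lose most of its arginine to ornithine during two hours on ice, probably through arginase. Here, acid denatures the enzyme at collection, so ordinary batch processing is appropriate.

1. Spin all tubes together, since only precipitated material needs removing.
2. Neutralize and assay the supernatants as usual, using matching calibrators to account for the extraction.
3. Correct for dilution and compare group means, labeling them as whole-blood concentrations because the extracts include cell contents.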